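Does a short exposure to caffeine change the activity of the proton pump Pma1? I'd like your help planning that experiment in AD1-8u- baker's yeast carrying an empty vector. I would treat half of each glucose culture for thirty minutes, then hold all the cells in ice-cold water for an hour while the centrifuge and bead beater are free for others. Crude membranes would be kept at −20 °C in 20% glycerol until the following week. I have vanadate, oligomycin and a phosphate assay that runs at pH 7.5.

The hour in water stands out, especially with a freezer step after it. That wait starves the cells, and in empty-vector AD1-8u- it removes about 80% of the Pma1 activity in crude membranes. Freezing and thawing by itself removes about half. With both, the pump is undetectable at pH 7.5 within four days, despite the glycerol. Treating both halves alike won't help when there is no signal left to compare.

1. Reserve the equipment so that you can harvest and break the cells as soon as the caffeine exposure ends.

2. Prepare treated and untreated membranes side by side, and assay them the same day without freezing.

3. Set up replicate wells containing 3–10 µg of protein. Give each preparation four conditions: no inhibitor, 400 µM vanadate, 40 µM oligomycin, and the two together.

4. Incubate with Mg-ATP for 60 minutes at 30 °C, and read phosphate within the range of your standards.

5. Subtract the rate with both inhibitors from the rate with oligomycin alone, and express the result per milligram of protein. This estimates Pma1 better than vanadate alone, which also inhibits other ATPases, though any oligomycin-resistant transporter can still contribute.

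6. Call a signal undetectable if it is no larger than the replicate scatter. Otherwise, compare the two halves of each culture.

"Does anybody know why a bit of cold water does so much harm?" you ask. "Couldn't I just add glucose to it?"

The cause isn't settled. Lack of glucose is the likely explanation, but the cold or the osmotic stress could play a part. Adding glucose would address only the first of these, and you would have to test it against immediately harvested cells before trusting it. Removing the wait avoids that loss whichever explanation is right, so harvest directly and run the assay that afternoon.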